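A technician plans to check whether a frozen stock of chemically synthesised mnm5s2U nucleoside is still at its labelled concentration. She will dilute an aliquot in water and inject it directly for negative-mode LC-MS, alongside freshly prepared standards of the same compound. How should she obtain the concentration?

**When does counting free mnm5s2U underestimate the total?**
It does so when tRNA is digested with Benzonase, phosphodiesterase I and alkaline phosphatase, which leaves some as dinucleotide and some as a +154 Da product.

**Does that apply to this stock?**
No. The synthetic nucleoside was never in RNA and undergoes no digestion, so there is no dinucleotide or digestion product to miss.

**What should she do?**
She should integrate m/z 302.082, read the concentration from the fresh standard curve, multiply by the dilution factor and compare that value directly with the label.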